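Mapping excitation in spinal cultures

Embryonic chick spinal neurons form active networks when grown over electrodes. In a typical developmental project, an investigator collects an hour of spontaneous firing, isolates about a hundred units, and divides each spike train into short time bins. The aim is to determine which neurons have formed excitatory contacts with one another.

Most investigators first select the highest lagged mutual information scores. Yet even among excitatory cells, these can include many anticorrelated, mostly unconnected pairs, because predicting silence is informative too. Tabulate source firing (1) or silence (0) against the target's next state, and retain pairs whose counts satisfy n11·n00 > n10·n01. Where negatives abound, detections at fixed precision can rise severalfold. An unsuitable lag can also turn true synapses negative, so with precise timing and variable delays, first scan using roughly 1 ms bins and sign each pair at its cross-correlation peak. This untested combination needs checking in simulation.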